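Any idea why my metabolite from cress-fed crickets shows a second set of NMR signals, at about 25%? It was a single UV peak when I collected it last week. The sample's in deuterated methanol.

It has probably either partly converted since collection or exists as two slowly exchanging forms, such as the rotamers common in isothiocyanate conjugates. Rerun the proton spectrum and inject a little of the tube's contents on LC-MS.

A growing second set or a new LC peak points to conversion. Dilute in ordinary solvent to wash out exchangeable deuterium, then look for +1 (NH2 replaced by OH), -18 (water loss) or +17 (deuterated methyl ester or ether). If so, repurify cold, freeze-dry and run promptly in deuterated acetonitrile or DMSO. A +1 could be a cyclic mercaptopyruvate conjugate forming from its 4-amino analogue during purification, so check fresh crude extract to see which the crickets excrete.

If the ratio holds, exchange peaks in ROESY would confirm interconverting forms, and you can simply report both. Otherwise, suspect a coeluting isomer or impurity and try a phenyl column. Keep the sample at -80 °C meanwhile, and avoid heating it until you know it's stable.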